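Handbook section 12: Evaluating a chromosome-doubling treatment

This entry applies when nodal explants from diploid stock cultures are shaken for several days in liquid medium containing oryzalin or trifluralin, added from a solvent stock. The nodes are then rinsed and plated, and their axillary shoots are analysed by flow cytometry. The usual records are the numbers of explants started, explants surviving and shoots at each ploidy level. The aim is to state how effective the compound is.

Do not assume that every polyploid came from the compound. Agitation with solvent can give tetraploids and mixoploids by itself, even in axillary shoots. The evidence is sparse and the mechanism untested, but this could explain a yield of a few percent.

1. Screen untreated stock shoots, because existing mixoploidy can pass for new doubling.
2. Run a concurrent drug-free control for every genotype, with the same solvent, shaking, duration and subculturing. Background may differ between plants, so no fixed correction will do.
3. Make controls as large as treatments. Zero polyploids among n shoots leaves a 95% upper limit near 3/n, so excluding a 5% background takes about 60 screened shoots.
4. Measure the ploidy of controls exactly as you do for treatments. This step matters most, since survival counts reveal nothing about doubling. Take one shoot per survivor to keep observations independent, and tally tetraploids, mixoploids and octoploids separately.
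5. Calculate tetraploid yield per starting explant and per survivor. Report treated minus control yield with a confidence interval, using Fisher's exact test for small counts. Only that excess belongs to the drug.
6. Compare mortality in the same way, because shaken controls can suffer heavy, erratic losses.
7. Include several concentrations. A rising yield supports a drug effect, while a plateau well above the control may mean saturation.
8. If yield is poor, pilot solid medium, which avoids shaking and needs only about 0.04% solvent. Try 5 µM trifluralin for ten weeks or, in liquid, 250 µM oryzalin for two days. These starting points may not suit your genus, so keep whichever most exceeds its own control.

For a low yield without a control, write that polyploids were recovered after treatment and the drug's contribution is unknown. Background matters little if yield is high or you simply need stable tetraploid plants.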